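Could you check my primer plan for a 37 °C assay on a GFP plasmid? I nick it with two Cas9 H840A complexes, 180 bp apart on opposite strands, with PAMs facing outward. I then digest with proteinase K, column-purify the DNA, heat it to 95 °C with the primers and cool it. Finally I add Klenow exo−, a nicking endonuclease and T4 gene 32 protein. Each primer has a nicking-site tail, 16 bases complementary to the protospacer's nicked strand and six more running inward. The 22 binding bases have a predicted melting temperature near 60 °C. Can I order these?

Yes. The melting temperature (Tm) of the whole binding region is the right figure for your protocol.

That figure misleads when Cas9 remains on the DNA during amplification. The bound protein apparently stops Klenow arriving from the other site, so the first copies lack the far protospacer. The second primer can then pair only through its inward 3′ bases, which need a Tm above 50 °C by themselves.

Your proteinase K digestion and column remove Cas9 before the polymerase goes in. First copies can run through the far protospacer and offer the other primer all 22 bases, so there is no reason to lengthen your six-base extensions. Proceed as planned.

1. Confirm on the plasmid map that the primers' 3′ ends point toward each other and that each has only one binding site.
2. Check that the Tm was calculated by the nearest-neighbor method at your salt and primer concentrations, with the tail left out.
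3. Screen the complete oligos for hairpins and dimers, and check that the amplicon has no internal site for your nicking enzyme.
4. Keep the heating and cooling step. With Cas9 gone, nothing holds the duplex open, and this step lets the primers in.
5. Add the proteins after cooling. Start with 50 nM of each primer and 2 µM gene 32 protein, and incubate for 90 minutes at 37 °C.
6. Run a no-template reaction alongside, and confirm the product by its size and with a probe against its middle, since primer dimers can also amplify.

Treat those concentrations as starting values, and use a plasmid dilution series to find the sensitivity of your own workflow.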